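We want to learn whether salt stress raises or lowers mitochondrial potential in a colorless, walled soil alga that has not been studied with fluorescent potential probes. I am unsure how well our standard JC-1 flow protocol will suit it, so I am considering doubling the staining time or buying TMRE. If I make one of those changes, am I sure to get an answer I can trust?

No. Both are reasonable things to try, but neither guarantees a valid reading.

The danger with an unchecked protocol is that you report the wrong direction. In one strain of Prototheca wickerhamii, also a walled alga, the depolarizing agent CCCP can shift JC-1 toward what looks like higher potential. Poor loading is only one possible explanation, and neither altered loading nor another probe is an established remedy even there. Your species may have no such problem.

Test your standard protocol first, using vehicle and 5, 20 and 50 µM CCCP, with dye-free samples and separate inspection of red and green. If the ratio fails to drop, check the reagents and cytometer with cells known to respond normally. If those work, try longer staining or TMRE, and repeat the uncoupler test. TMRE at a nonquenching concentration should dim with CCCP.

Adopt a protocol only if it passes, keep both controls in every run, and confirm that stressed cells are intact. If nothing passes, leave the scale uninverted and call any salt-induced shift at most a possible mitochondrial perturbation of unknown direction.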